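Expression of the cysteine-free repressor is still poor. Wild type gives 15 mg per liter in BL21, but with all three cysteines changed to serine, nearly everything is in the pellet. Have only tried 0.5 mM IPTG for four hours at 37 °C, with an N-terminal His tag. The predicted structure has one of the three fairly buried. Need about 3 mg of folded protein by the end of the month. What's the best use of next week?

Test cold expression and remake the buried position in parallel. Serine is poorly tolerated in a hydrophobic core, so that substitution is the likeliest culprit, with 37 °C making it worse.

Order primers now for alanine and valine at the buried site, keeping the other two serines. Early in the week, grow 50 mL cultures of the current mutant to an OD600 of 0.6, cool to 18 °C, and induce overnight with 0.1 mM IPTG, with wild type alongside. Compare supernatant, pellet and a small nickel pull-down, lysing in 300 to 500 mM NaCl with 10% glycerol.

If you recover even 1 mg per liter, grow four to six liters straight away, which covers your target with purification losses. Otherwise, aim to have the new variants sequenced by Friday and test them the same way. If those also fail, try a cleavable MBP or SUMO fusion before attempting refolding.

Check the winner against wild type by size exclusion and operator binding, because soluble protein is not necessarily properly folded.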